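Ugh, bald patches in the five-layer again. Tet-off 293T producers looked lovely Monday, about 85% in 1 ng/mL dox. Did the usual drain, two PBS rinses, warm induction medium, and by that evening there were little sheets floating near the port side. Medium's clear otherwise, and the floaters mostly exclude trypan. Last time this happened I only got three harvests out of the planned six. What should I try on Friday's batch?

Most likely the rinses are lifting a loosely attached monolayer, and at 1 ng/mL dox you can skip them. Live sheets near the port within hours point to shear, helped along by PBS if yours lacks calcium and magnesium. That's too early for much induction toxicity.

For Friday, I'd do this:

1. Drain and refill with warm dox-free medium made with tetracycline-free serum, without any rinse. Adding 500 mL to 10 mL of leftover medium leaves only about 0.02 ng/mL dox. Discard and refeed at 24 hours to dilute it again, then harvest daily from 48 hours.
2. Add liquid slowly with the vessel tipped so it runs down a wall without cells, then equalize and lower it gently. Drain slowly and refill immediately.
3. Induce at about 70 to 75% if timing allows, since denser 293T layers peel as sheets.

To check this with your line, induce two spare flasks, one rinsed as usual and one unrinsed. Compare lifting and total TU over all harvests, since the unrinsed one may start more slowly.

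If it still peels, try coating a flask with poly-D-lysine at 50 µg/mL for an hour, rinsing well before seeding and giving the cells two days to attach, though coating may not gain you harvests. As a last resort, wash the cells in suspension and seed without dox, allowing for a shifted harvest window.

Keep harvesting Monday's batch if most of it is attached, and spin out the floaters before filtering so they don't clog the membrane.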